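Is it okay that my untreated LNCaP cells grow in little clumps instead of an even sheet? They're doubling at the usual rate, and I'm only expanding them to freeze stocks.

Yes, that's normal for LNCaP. They attach loosely and tend to grow in clusters rather than an even sheet, so with the usual doubling rate you can carry on and freeze them.

A few habits will help you get good stocks:

- Leave them undisturbed for about 48 hours after seeding, and add warm medium gently down the side of the flask, because they lift easily.
- Harvest at about 70 to 80% coverage, before the clumps pile up and float off. If many come away in the rinse, spin those down and keep them.
- Trypsinise for a few minutes, then pipette gently to break up the clusters, which makes counting and freezing more even.
- Freeze 1 to 2 million cells per vial in 1 mL of complete medium with 5 to 10% DMSO. Cool at about 1 °C per minute to minus 80 °C, and move them to liquid nitrogen the next day.

Record the passage number, since LNCaP's androgen response drifts with prolonged culture, and test for mycoplasma as you bank them. Thaw one vial a week later to check recovery, expecting a slow first few days. If you ever need a flatter, better attached layer for imaging or wash-heavy assays, coat the surface with poly-D-lysine.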